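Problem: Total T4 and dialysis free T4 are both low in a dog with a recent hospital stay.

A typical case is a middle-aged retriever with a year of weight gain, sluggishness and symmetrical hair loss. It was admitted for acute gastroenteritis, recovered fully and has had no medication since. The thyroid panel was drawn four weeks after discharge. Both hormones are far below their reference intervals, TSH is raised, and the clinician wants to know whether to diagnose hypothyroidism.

Background: Paired low results can mislead when blood is drawn during illness. Among sick euthyroid dogs with low total T4, anywhere from about two in five to almost all have normal dialysis free T4. The spread is unexplained, and measurement conditions can move the proportion considerably. Figures for all sick dogs look better because they include those with normal total T4. For a sample taken during illness, you would request the laboratory's figures for the low total T4 group and retest after recovery.

Assessment: This blood was drawn four weeks after discharge from a fully recovered dog. It already meets the usual wait of two to four weeks following acute illness, so read the panel in the ordinary way.

Action:

1. Confirm the collection date and medication history in the record, since some drugs suppress thyroid hormones.
2. Compare each result with the reporting laboratory's own reference interval. Limits from another kit may not apply.
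3. Multiply the lower free T4 limit by the assay's coefficient of variation near that limit. Shortfalls smaller than this, around 1 pmol/L, are borderline. A value far below the limit is convincingly low.
4. Combine the results with the clinical picture. Longstanding compatible signs, markedly low total and free T4, and raised TSH in an otherwise well dog support primary hypothyroidism.
5. Begin standard treatment and monitor both the signs and the hormone concentrations, keeping to one laboratory.

Limits: Experience with these assays is mixed across laboratories, so check with yours how its kit performs. The waiting period may not suit chronic disease, and sighthounds need breed-appropriate interpretation. Neither exception applies to this retriever, and the earlier hospital stay gives no reason to postpone the diagnosis.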